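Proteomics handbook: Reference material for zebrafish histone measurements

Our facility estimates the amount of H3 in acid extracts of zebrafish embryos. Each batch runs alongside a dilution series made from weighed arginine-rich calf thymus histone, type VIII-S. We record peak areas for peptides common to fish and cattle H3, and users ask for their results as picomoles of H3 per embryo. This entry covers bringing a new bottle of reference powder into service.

1. **Calibrate H3 with recombinant or individually purified H3.** This choice matters most. Although type VIII-S is traditionally called H3, H4 is also rich in arginine, and the core histones purify together. The powder is likely to be mainly H4 and H2 variants. Reserve it for checking the workflow on core histones as a group.

2. **Prepare the powder by weight and label it "mixed core histones," with its lot number.** Avoid even "H3-enriched." If H3 makes up a fraction f of the mass, counting everything as H3 inflates the standard, and every embryo result, by 1/f. A hypothetical bottle with 20% H3 would make all results five times too high.

3. **Characterize the bottle by tryptic LC-MS/MS.** Sum variants within each histone family and count each shared peptide once, so that families with many database entries are not inflated. A small H3 share is expected and is no reason by itself to reject the digest.

4. **Confirm the proportions on intact protein.** Run 15% SDS-PAGE or a quantitative immunoblot beside purified histone standards. Trypsin cuts H3 into short pieces that are easily missed, so the digest may understate it.

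5. **Assign molarities only after measuring mass fractions.** Use µM = mass fraction × total mg/L ÷ molecular mass in kDa. Take 15.3 for H3, 11.3 for H4, and about 14 for H2A or H2B. The weighed amount alone cannot give the concentration of any one component.

6. **Do not accept a clotting test as proof of identity.** Users sometimes supply material from fibrin work, but this fraction's effects on turbidity and fiber thickness are too inconsistent to identify it.

7. **Repeat these checks for each new lot.** The expected ranking rests on evidence from one laboratory, and variation among lots and suppliers is unknown. Our own measurements take precedence.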